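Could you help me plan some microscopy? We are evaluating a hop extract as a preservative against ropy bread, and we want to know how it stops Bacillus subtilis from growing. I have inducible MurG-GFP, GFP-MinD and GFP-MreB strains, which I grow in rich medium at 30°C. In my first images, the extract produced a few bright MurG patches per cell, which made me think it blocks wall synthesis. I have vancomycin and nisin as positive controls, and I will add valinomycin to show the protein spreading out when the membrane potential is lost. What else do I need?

Expect bright patches from valinomycin too. MurG apparently binds the membrane without needing the potential, and it follows fluid microdomains. Depolarization clusters MreB, which is thought to gather some of those domains while sparing others. Since all three controls give large foci, your patches cannot establish wall inhibition. You need to read the rest of the cell.

1. Titrate the extract and each control to slow exponential growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, because it requires high potassium. Include a drug-free culture in that medium.
2. Treat at an OD600 near 0.3, since the normal pattern of many small foci depends on growth phase. Image after 10 and 30 minutes, and discard cells that have lost phase density.
3. Record large foci, small foci and cytosolic fluorescence separately. This matters most for interpreting your images. Valinomycin should leave small foci beside the large ones, with fewer at the later time. Vancomycin should eliminate the small ones. Nisin should additionally release MurG into the cytosol. See which the extract resembles.
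4. Stain parallel samples with DiIC12, which marks fluid domains and should cluster similarly.
5. Check depolarization with both DiSC3(5) and GFP-MinD. Extract components could interfere with the dye, and MinD also responds to some drugs that do not depolarize.
6. Overlay two GFP-MreB images taken 30 seconds apart. Complete overlap indicates arrested wall synthesis, as with vancomycin and nisin, while movement continues with valinomycin. Judge only unclustered MreB on the membrane, since membrane-active compounds can create static clusters.

Rest your conclusion on steps 5 and 6, which are more specific. The MurG patterns are qualitative and come from one drug per class, their explanations are inferred, and earlier work called MurG insensitive to depolarization. Confirm that your own controls show them before interpreting the extract.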